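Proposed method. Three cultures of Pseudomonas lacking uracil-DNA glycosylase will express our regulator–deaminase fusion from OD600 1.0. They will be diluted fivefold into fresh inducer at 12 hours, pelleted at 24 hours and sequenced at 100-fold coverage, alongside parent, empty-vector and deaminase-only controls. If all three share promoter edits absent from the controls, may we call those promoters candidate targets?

Review. Stray deamination is the obvious objection, and the deaminase-only control covers it. Less obviously, altered cells will be dividing before they are assayed. Given enough generations, one type can crowd out another, as when sugar-producing cells of unknown origin overrun a sugar-deficient hamster line. With these fusions, passaging beyond the first day can reduce editing and hide targets, probably because edited cells are outgrown.

This protocol ends at 24 hours, after one dilution. That is the standard harvest for this host and regime, allowing replication to fix edits with little competition. The proposed reading stands.

1. Run the cultures as written.
2. Keep shared variants, subtract those in controls, and list the edited promoters as candidates.
3. Search 100 bases either side of the edits for a motif, and confirm new targets with binding assays.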